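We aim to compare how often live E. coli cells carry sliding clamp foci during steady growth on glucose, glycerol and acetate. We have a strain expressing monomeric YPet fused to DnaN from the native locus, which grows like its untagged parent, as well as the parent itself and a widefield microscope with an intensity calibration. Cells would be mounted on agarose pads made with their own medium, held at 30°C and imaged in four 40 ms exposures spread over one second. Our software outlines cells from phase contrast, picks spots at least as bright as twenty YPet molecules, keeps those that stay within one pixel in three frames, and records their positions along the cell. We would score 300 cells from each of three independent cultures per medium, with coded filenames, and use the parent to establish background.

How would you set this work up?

The main threat to this comparison is that the medium could change how easily a focus is detected, as well as how often one exists. Autofluorescence and cell size both vary with carbon source, but the parent, grown and mounted in each medium, will show how often background passes your filters. It does lack the diffuse pool of YPet-DnaN present in the tagged cells, so it cannot model every false spot. That gap looks small to me, because free clamps move too quickly to form a spot of twenty molecules that holds its position for three frames.

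Real foci could also be missed. However, clamps accumulate on DNA behind the forks, so a focus should typically contain several tens of YPet molecules, and chromosome-bound structures move little in one second. Four short exposures should cause modest bleaching, and requiring only three detections allows for a poor frame. Incomplete YPet maturation could dim foci somewhat on glucose, where protein is on average younger, but I doubt it would hide many at 30°C. Sister forks may merge into one spot, which matters for counting forks but hardly affects whether a cell has any focus.

Tag artefacts seem unlikely, given a monomeric fluorophore, native expression and normal growth. Pads made with the culture's own medium avoid a nutrient shift, and outlining by phase contrast keeps cells without foci in the denominator. Scoring 300 cells gives a sampling error of about three percentage points or less per culture, which should be ample for the differences expected between glucose and acetate.

I would set it up as you describe. Report the fraction of cells with at least one detectable focus, treating the three cultures per medium as the replicates.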